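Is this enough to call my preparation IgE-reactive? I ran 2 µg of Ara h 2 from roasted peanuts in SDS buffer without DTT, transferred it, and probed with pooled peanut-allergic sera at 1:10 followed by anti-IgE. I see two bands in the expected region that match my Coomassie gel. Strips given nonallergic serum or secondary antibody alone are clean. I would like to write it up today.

Yes, it is. Skipping DTT becomes a concern when you probe this material with monoclonal 1C4, which can show nothing for the unreduced natural allergen even as a recombinant control works. With that antibody you would reduce by default.

You used pooled sera, which recognize multiple epitopes and detect natural Ara h 2 without reduction. Your bands match the stained protein and your negative controls are clean, so no rerun is needed. Report the preparation as IgE-reactive with this pool, and state your buffer and serum dilution as usual.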